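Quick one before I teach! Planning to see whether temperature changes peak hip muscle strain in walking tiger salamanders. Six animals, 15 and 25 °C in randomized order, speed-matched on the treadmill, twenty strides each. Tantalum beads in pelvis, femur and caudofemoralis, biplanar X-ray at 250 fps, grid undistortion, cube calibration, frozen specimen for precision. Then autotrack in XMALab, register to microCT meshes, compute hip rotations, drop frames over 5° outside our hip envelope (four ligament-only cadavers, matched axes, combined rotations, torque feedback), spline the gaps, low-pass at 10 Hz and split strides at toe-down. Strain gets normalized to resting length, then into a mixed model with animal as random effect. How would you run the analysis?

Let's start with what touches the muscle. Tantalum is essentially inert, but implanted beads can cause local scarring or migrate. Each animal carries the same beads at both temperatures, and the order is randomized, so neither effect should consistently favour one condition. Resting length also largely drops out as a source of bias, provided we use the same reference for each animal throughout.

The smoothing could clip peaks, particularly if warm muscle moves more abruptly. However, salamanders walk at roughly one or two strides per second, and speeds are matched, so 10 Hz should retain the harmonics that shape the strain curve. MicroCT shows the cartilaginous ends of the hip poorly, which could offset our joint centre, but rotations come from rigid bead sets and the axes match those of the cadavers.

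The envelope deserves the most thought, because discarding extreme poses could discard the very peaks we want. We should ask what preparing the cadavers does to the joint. Removing muscle tends to loosen it, but does that make these four hips an upper bound for our six living ones? Matched axes and torque feedback make the measurements comparable, yet the boundary still records only how far someone pushed a fragile joint in other individuals. Even without bias, a new animal has a one-in-five chance of exceeding the largest of four at any given limit. A compliant, cartilaginous hip under body weight and muscle force may also reach poses the rig never sampled. Nothing shows that 5° covers those differences.

If real poses fall outside, they will do so in runs at the extremes of the stride, where the muscle is longest or shortest. A spline would probably flatten those peaks, and whichever temperature gives larger excursions would lose more, distorting the effect while leaving smooth traces.

I would use the envelope only to flag frames for inspection, and remove them only for evidence of error, such as swapped beads, high reprojection error or interpenetrating bones. The filtering, normalization and mixed model can then run as planned.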